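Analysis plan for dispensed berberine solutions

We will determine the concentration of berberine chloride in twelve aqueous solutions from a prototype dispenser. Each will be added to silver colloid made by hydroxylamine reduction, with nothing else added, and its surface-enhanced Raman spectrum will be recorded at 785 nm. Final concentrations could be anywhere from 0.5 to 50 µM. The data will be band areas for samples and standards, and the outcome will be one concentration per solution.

These band areas arise from a response that peaks near 1 µM and settles onto a low plateau at 10–100 µM, so one area can represent two concentrations. We will first map standards at 0.1, 0.5, 1, 5, 10 and 100 µM. Closely spaced dilutions of each unknown will then go into fresh colloid, with batch, proportion and delay fixed. If signal falls steadily from the first step, we will calibrate in that range and correct for dilution. If it rises or stays flat, we will map that sample's curve before reporting any concentration.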